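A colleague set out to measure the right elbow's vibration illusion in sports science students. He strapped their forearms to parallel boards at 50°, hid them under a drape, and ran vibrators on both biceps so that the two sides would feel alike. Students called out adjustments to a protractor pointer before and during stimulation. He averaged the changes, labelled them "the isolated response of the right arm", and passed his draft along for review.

Repeat the measurement with the left board rotated about 90° outward, still at 50°, and drop the word "isolated" from the existing result. With the boards parallel, the vibrator added for symmetry probably removed 2–3° from the right arm's illusion, around a fifth of it. A pointer spares the left arm from responding, but its spindle signals can still affect the judgement. That influence mostly goes once the arm is turned away.

The rerun should include both board positions, with and without left vibration, while the right biceps is always stimulated. Give at least three randomised repeats of each, with a standard contraction beforehand and recovery to baseline afterwards. For every student, subtract the two-vibrator illusion from the one-vibrator illusion, then test whether this gap is larger with parallel boards. Also have students judge the vibrated left arm in each position, to confirm that turning it has not merely weakened the stimulus.

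The present data remain usable as a two-arm, parallel condition. Avoid correcting them by a fixed amount, because the expected reduction is only loosely established.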